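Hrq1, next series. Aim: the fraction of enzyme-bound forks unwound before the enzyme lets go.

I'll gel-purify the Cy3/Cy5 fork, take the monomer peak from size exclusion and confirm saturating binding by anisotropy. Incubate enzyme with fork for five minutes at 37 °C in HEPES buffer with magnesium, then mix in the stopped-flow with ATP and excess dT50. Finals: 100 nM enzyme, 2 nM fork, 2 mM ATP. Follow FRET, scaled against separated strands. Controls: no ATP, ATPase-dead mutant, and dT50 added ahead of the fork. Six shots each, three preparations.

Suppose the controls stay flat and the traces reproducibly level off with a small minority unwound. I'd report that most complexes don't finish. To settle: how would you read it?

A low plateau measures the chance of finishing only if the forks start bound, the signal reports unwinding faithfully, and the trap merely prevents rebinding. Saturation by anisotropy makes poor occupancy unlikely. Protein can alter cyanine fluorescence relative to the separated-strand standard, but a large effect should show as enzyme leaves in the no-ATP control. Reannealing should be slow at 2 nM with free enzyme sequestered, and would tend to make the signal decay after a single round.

The trap has the appropriate control. A flat trace when dT50 precedes the fork shows that free Hrq1 cannot start a new round, and nothing described suggests that it disturbs bound enzyme. The flat ATPase-dead trace ties the signal to Hrq1's motor.

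Could loading the enzyme before it sees ATP make the result misleading? That would be a concern in a multiple-turnover assay meant to establish how much the enzyme can unwind overall, where an unproductive starting state could understate its capacity. Here the stated aim is the fate of forks that are already bound, so preloading defines the population being measured. Complexes that never start count among those that fail to finish. A small yield is also compatible with extensive unwinding when repeated binding is allowed.

The series should go ahead unchanged. The plateau is the single-turnover yield for this fork, mixing order and trap, and it supports reporting that most complexes do not finish under these conditions.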